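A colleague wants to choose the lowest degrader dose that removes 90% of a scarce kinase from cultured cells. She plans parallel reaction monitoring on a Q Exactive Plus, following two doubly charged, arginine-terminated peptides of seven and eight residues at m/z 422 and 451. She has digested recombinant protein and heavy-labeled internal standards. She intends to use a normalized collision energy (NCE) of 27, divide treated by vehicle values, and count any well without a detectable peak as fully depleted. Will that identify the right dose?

The dose decision depends on measuring one tenth of an already small amount. If the peaks vanish while a fifth of the kinase remains, an inadequate dose will pass. Heavy standards correct for variation in response, but they cannot recover an undetectable peak.

Her most useful change is to lower the collision energy. On this instrument, peptides like these usually give the most fragment signal at a direct collision energy (CE) of 10-12. NCE 27 converts to roughly twice that, so small adjustments around the converted value would miss the best setting. If excess energy is destroying fragments that form very easily, that would account for the gap, but she can choose her settings from the peak areas alone.

I would revise the plan as follows.

1. Inject about 50 fmol of the digested protein at direct CE 10, the instrument minimum. Add 2 with each injection until signal clearly falls.
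2. Score each peptide at each energy, for example by adding the areas of its ten strongest fragments. If the first point is highest, record that the maximum lies at the instrument limit.
3. Run NCE as its own series, including 27. Direct CE nearly always reaches higher, but keep NCE for a peptide that does better with it.
4. Look for interference in the cell digest, where background could pass for residual kinase. If a cleaner fragment becomes the quantifier, use the best energy on that fragment's curve.
5. Give each peptide its best setting, and apply the same setting to its heavy partner.
6. Establish the quantification limit with a dilution series in matrix, and confirm that it is below 10% of the vehicle level.
7. Report missing peaks as below that limit instead of assigning them zero.

She should tune the energies before running the dose series, and accept a dose only when the assay can show that no more than 10% of the kinase remains.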